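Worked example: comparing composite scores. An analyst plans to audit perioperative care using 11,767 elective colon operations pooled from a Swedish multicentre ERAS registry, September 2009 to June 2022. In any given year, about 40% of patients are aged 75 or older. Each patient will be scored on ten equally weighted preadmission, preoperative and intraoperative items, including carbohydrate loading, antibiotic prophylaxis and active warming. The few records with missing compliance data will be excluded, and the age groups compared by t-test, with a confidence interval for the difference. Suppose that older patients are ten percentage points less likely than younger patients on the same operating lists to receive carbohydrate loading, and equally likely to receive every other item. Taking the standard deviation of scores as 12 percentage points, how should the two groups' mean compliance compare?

Each of the ten items contributes one tenth of the score. A patient who misses carbohydrate loading loses 10 percentage points, and this happens to an extra 10% of older patients. The other nine items contribute no difference, so the expected gap in mean compliance is 0.10 × 10 = 1 percentage point.

Before pooling nearly 13 years, we should ask whether changing adherence could distort that gap. It could if older patients were concentrated in years of unusually good or poor compliance. Here they make up about 40% of patients in every year, so both groups have the same mix of early and late operations. Any general drift moves both means together and cancels in the difference. It can widen the spread of scores, but that is already included in the standard deviation of 12. Pooling is therefore reasonable.

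There are about 4,700 older and 7,060 younger patients, and excluding a few records will barely change those numbers. The standard error of the difference is 12 × √(1/4,700 + 1/7,060), or about 0.23 percentage points. Although individual scores move in steps of ten, groups this large make the t-test suitable. The expected t statistic is about 4.4, corresponding to a p-value near 0.00001, and the 95% confidence interval extends about 0.44 points on either side of the estimate. A gap of this size would be detected roughly 99% of the time.

The composite makes the shortfall look small because it averages a ten-point difference in one item with nine items that do not differ. Reporting the individual items would show where care could improve.

Older patients' mean compliance should be about 1 percentage point lower than younger patients', with a 95% confidence interval of roughly 0.6 to 1.4 points, a small but clearly significant difference.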